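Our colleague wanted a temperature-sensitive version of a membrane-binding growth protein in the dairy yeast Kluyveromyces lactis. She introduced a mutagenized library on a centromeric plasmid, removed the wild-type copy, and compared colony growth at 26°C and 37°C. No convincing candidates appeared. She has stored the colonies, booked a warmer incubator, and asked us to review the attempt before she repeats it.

Turning up the heat is the natural first move, but it assumes that defects only worsen. In baker's yeast, certain boi1 alleles are blocked at 35°C and recover at 37°C, perhaps because heat supplies more PI(4,5)P2 to an impaired lipid-binding domain. This is untested for her protein, so she should replate at 26°C, 33°C, 35°C and 37°C beside the parent. Any colony that fails only at an intermediate temperature counts, and later selections belong at that temperature. She should keep the centromeric plasmid, since integration failed to yield those boi1 alleles.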